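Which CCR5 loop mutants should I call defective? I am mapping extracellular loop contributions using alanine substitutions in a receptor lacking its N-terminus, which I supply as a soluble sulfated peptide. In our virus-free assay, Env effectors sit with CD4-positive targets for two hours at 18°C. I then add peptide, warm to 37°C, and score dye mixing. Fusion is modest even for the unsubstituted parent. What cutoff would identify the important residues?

Repeat the assay before choosing a cutoff, because your schedule may be pushing the parent and usable mutants toward background together.

The main fix is to add peptide, initially 200 μM, when the cells meet. Truncated CCR5 apparently needs hours to engage, and that process requires bound peptide, so your present preincubation does not advance it. Also, 18°C suits intact CCR5 but is too cold for good engagement of the truncated form. Find the warmest temperature at which each construct stays unfused with peptide, probably around 27°C. Hold there for two hours, then move to 37°C for two more, leaving peptide in. Verify arrest by adding saturating gp41 inhibitor to spare wells just before the shift; dye should stay unmixed.

Calculate F = fused / (fused + unfused targets touching effectors), then rescue = 100 × [F(construct with peptide) − F(construct alone)] / F(intact). Hold the intact reference at its own arrest temperature.

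Call mutants defective when they fall reproducibly below the parent at matched surface density, since even twofold expression differences matter. The temperature advantage comes from a peptide-independent Env, so check it on your parent construct.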